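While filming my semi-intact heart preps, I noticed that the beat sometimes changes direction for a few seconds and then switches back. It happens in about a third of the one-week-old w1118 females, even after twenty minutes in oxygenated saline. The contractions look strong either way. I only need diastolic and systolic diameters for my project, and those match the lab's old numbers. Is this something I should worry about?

No, this is normal. The adult fly heart naturally alternates between pumping forward toward the head and backward toward the tip of the abdomen. These reversals are well documented in intact flies and can persist in semi-intact preps. With strong contractions and diameters that match the lab's earlier numbers, you have no reason to change your saline or dissection, or to exclude those flies.

For consistency, take your diameters from a steady run of beats, in the same direction where you can, and skip the few beats around each switch, which may be incomplete. Use the same landmark in every fly, usually in abdominal segment A2 or A3, and average three to five beats, marking the same edge of the heart wall each time. A 30-second movie should give you plenty to choose from, so the recordings you already have are usable.

If you want a quick check for your notebook, measure both directions in five or so existing movies. Should they differ by more than your repeat measurements do, just stick to the predominant direction throughout.

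The preps worth discarding are those with a torn or stretched tube, or a segment left constricted or motionless by dissection damage. Otherwise, keep filming as you are.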